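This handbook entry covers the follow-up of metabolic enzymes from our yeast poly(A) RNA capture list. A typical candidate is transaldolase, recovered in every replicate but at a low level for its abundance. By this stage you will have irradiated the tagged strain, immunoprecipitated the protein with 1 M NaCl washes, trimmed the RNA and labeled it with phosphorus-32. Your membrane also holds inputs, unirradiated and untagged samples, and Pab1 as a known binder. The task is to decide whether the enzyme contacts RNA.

Match every radioactive band to the tag blot, whatever its size, before calling anything a contaminant. Weak average binding can come from a rare form that migrates far from the main band.

1. Image the entire membrane, then probe it for the tag, including long exposures, because minor forms are easily missed.
2. Require label that depends on UV, with both signals absent from the untagged sample. Label lacking a matching tag band may belong to a partner.
3. Look for the matching tag band without UV. Its presence shows that crosslinked RNA did not cause the shift, but it could still have arisen in the extract.
4. Exclude cleavage after lysis before reporting a subpopulation, especially for faster bands, because fragments can carry most of the label. Check for growth during lysate incubation, weakening with protease inhibitors and loss when the opposite end is tagged.
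5. Divide each species' background-subtracted radioactivity by its own unsaturated tag signal, since using total protein dilutes a minor form's score.
6. Record a blank main band as unresolved, because its RNA may simply label inefficiently.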